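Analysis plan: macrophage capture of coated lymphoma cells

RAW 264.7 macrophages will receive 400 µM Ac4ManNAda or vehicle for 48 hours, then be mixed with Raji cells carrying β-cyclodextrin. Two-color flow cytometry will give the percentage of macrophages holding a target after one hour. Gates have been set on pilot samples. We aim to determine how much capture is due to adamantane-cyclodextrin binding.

Subtracting vehicle capture could overstate binding, because adamantane itself activates these macrophages. CD11b rises, and CD86 and F-actin approach lipopolysaccharide (LPS) levels, without nitric oxide production.

We will measure these markers relative to vehicle, without cyclodextrin, after Ac4ManNAda, amantadine (up to 800 µM), ManNAc (2 mM), Ac4ManNAc (400 µM) and LPS. Responses to amantadine but neither control sugar will implicate the tag.

Recognition will be calculated within labeled macrophages as coated-target capture minus uncoated-target capture. Activation will be calculated on uncoated targets as labeled-macrophage capture minus vehicle-macrophage capture.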